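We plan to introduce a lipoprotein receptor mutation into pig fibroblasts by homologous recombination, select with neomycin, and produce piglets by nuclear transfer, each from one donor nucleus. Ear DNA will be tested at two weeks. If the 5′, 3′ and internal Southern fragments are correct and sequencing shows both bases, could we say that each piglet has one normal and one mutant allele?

A mixture of targeted and untargeted cells is the usual worry, but each piglet comes from a single nucleus.

What concerns me is that all your evidence is local. Results that share a limitation can concur and still be false, as when different phylogenetic methods misname a bacterium because they use the same faulty alignment.

In mice, targeting can generate a tandem duplication longer than the probed fragments, retaining a normal copy that the untargeted chromosome disguises. I'd suspect that pigs can do likewise, in which case you would underestimate their normal gene dose.

You could report the mutation as present, but those results wouldn't prove replacement. Breeding pigs is slow, so compare the ear DNA with untargeted fibroblast DNA by digital PCR. Three copies, normal to mutant 2:1, would indicate a retained copy. Make your claim only if you find two, at 1:1.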